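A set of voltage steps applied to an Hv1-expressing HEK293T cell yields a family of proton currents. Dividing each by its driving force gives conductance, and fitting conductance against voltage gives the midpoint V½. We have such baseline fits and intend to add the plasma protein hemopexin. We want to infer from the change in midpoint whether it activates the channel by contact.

Suppose, as a working model, that V½ has a lower limit, Vmin. The largest observable drop is then V½(start) − Vmin. EGTA or EDTA spends about 40 mV of that range, leaving albumin none. Thus a direct activator and a zinc scavenger can both give zero in chelator.

It follows that we must screen without chelator. Since saturation is unproven, we measure masking using pH-matched buffer, hemopexin, 1 mM EGTA and both. Distinguishing the mechanisms requires independent evidence: retained activation in the poorly zinc-binding H140A mutant, dependence on the S3–S4 loop, and association by FRET.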